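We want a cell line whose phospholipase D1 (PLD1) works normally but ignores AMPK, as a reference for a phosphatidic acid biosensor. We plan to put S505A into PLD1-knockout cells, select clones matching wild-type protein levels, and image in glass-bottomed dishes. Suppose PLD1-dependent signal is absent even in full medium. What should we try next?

Poor expression is the obvious suspect, but your clones will be matched for protein. Look instead at the assumption that one edit removes one ability. A component often serves several purposes, and losing it defeats them all. Chelating calcium from Clostridioides difficile spores, for instance, removes a germination signal and probably an essential cofactor too, making the signal seem indispensable.

Your substitution could likewise remove catalysis along with regulation. The line would then be another knockout, and you would overestimate how much biosensor signal depends on AMPK.

Rebuild it with S505Q. Alanine at Ser-505 reportedly eliminates basal lipase activity, while glutamine keeps it and cannot be phosphorylated. Nobody knows why, and support is limited, so assay the lipase directly in fed cells. After subtracting the empty-vector value, mutant activity should match wild type. For any untested site, make both substitutions and keep whichever passes that test.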